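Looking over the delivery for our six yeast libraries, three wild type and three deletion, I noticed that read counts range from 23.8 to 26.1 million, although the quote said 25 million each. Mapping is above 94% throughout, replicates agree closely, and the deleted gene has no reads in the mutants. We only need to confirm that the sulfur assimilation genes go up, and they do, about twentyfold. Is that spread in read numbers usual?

Yes, that spread is entirely usual, and in fact it is tight. Your libraries are all within about 5% of the quoted 25 million. Facilities pool libraries from concentration measurements that are never exact, so differences of 10 to 20% are routine, and the quoted figure is normally a target.

It makes no difference to your result. Even 23.8 million reads is ample for yeast, and the standard normalisation in DESeq2 or edgeR accounts for depth, so there is no need to downsample or request more sequencing. With high mapping, close replicates, a confirmed deletion and roughly twentyfold induction, you have what you need. If you haven't already, run the raw counts through either package, report the fold changes and adjusted p-values for the sulfur assimilation genes, and write it up.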